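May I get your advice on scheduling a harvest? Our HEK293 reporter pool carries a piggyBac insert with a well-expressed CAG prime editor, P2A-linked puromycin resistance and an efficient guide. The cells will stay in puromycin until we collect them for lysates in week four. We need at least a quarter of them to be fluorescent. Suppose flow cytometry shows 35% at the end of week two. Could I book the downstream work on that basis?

Yes, book the work and continue the culture as planned. With your setup, the week-two reading will not overstate the harvest, because editing accumulates over weeks.

Early readings mislead when HEK293 reporter cells get a prime editor by transient transfection and then grow without selection. There the edited fraction falls after 72 hours, particularly with PEI, probably because delivery sets back the transfected cells while their neighbors multiply. Your editor is integrated, and puromycin removes cells that lack it. Corrected cells pass on the correction, and those not yet corrected still have the editor and guide.

The routine is straightforward.

1. Maintain puromycin at every feed and passage. Since resistance is linked to the editor through P2A, this keeps selection tied to editor expression.

2. Take your week-two reading as usual, with uncorrected reporter cells to set the gate. A value of 35% would already meet your requirement.

3. Expand enough flasks for the lysates, using that fraction as a conservative planning figure. You need no extra allowance for a shrinking edited share. Efficient reporter guides reach roughly 50–70% over weeks of continuous selection, so there is room for it to climb.

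4. Leave the construct alone. You already have CAG, good editor expression and an efficient guide, so there is nothing to troubleshoot. Nor is there any reason to repeat the delivery with another reagent or to set up a growth competition.

5. Collect in week four. If the lysate analysis needs the exact edited percentage, run an aliquot as you harvest, since it may well be higher by then.

Once the week-two reading clears your one-quarter requirement, confirm the date with your colleagues and start expanding.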